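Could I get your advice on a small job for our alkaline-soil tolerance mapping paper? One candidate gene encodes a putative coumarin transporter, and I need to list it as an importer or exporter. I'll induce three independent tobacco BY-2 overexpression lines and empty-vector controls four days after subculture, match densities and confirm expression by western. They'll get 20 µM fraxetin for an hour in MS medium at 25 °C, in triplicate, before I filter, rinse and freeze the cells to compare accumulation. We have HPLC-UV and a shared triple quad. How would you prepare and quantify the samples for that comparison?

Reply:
The preparation depends on what fraxetin becomes during that hour inside a tobacco cell. BY-2 cells readily glucosylate hydroxycoumarins, as they do when storing their own scopoletin as scopolin, so much of what enters may end up as fraxin or a related glucoside. A small free fraxetin peak could therefore mean either export or uptake followed by conjugation. An importer might even look identical to the empty vector, with all its extra cargo sitting in a peak you never measured. That could change your label, so you need the total pool.

Fraxetin can also oxidize or bind iron in MS medium. However, the medium is mildly acidic, the exposure is short and every line gets the same solution, so this is unlikely to reverse the comparison. Compound stuck to cell walls would count as uptake, but with rinsing and matched densities it should contribute a similar background throughout.

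Sensitivity is unlikely to justify the triple quad. Merely equilibrating with 20 µM would put a few nanomoles in 200 mg of cells, which is ample for UV in a small final volume. Endogenous scopoletin will also absorb, but an ordinary C18 gradient should resolve it from the more polar fraxetin.

I would grind about 200 mg of weighed frozen cells, extract in 80% methanol, dry the cleared extract and redissolve it in acetate buffer at pH 5. Digest with beta-glucosidase at 37 °C, stop with methanol, spin, and run HPLC-UV near 340 nm against fraxetin standards, reporting total fraxetin per gram fresh weight. As the one precaution, first carry untreated cells spiked with fraxin through the procedure, to confirm that hydrolysis is complete and the released fraxetin survives.

List the protein as a putative importer if totals are consistently above the controls across all three lines, or a putative exporter if consistently below, leaving it unassigned if they match. I think conjugation is very likely substantial enough to warrant the digest.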